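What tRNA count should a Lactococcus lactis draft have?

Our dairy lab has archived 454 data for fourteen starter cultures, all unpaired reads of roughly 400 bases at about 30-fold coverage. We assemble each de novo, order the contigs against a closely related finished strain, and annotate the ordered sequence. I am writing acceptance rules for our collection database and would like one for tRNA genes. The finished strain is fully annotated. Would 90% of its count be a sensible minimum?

Best answer: That minimum would probably reject good drafts. Repeats longer than a read break contigs, and the whole repeated locus often disappears. Ordering can discard short contigs as well. Because many tRNA genes sit at such loci, a nearly full-length draft can lack around half of them.

Build your target from the reference:

1. Run your own tRNA predictor on it to get a comparable total.
2. List the tRNAs in rRNA operons and in repetitive tandem arrays about a read long or longer.
3. Subtract every listed gene. Keeping one copy of each still overshoots, because arrays tend to vanish whole.
4. Refine the list by checking which loci coincide with your contig breaks.
5. Process several trusted drafts identically and centre the window on their median. State that the rule applies to the ordered sequence.

The subtraction is approximate, since a few genes survive. The figure of about half comes from E. coli K-12, so step 5 matters for Lactococcus. Align outliers to the reference and investigate isolated tRNAs missing from unique sequence. More of the same reads will not restore the arrays.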